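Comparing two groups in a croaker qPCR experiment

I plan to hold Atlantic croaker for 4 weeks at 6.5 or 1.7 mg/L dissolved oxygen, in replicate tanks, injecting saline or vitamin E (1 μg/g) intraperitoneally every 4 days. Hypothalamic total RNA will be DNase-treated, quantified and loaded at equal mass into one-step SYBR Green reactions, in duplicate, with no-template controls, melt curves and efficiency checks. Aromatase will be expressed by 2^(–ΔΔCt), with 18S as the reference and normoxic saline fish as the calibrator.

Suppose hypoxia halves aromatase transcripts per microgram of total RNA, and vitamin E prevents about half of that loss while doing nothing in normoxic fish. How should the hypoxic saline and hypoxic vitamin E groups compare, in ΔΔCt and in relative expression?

Let's put the transcript levels on the board first. We set normoxic saline fish at 1, so hypoxic saline fish sit at 0.5 per microgram of total RNA. Vitamin E prevents half of that 0.5 loss, giving 0.75, and normoxic vitamin E fish stay at 1.

Now we ask whether dividing by 18S preserves those numbers. Four weeks of hypoxia could reduce ribosome content per cell, which sounds awkward for a ribosomal reference. But we load equal masses of total RNA, most of which is ribosomal, so 18S per microgram barely moves even if RNA per cell falls. To erase the hypoxia effect, its share of total RNA would have to halve, which is implausible in intact samples. Our effect is also defined per microgram, so 18S tracks the right denominator.

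We might also worry that 18S is so abundant that it crosses threshold very early, where baseline fitting is unreliable and reverse transcription can saturate. The efficiency checks should reveal this if they span our working input, and a fixed dilution for the 18S reactions would solve it and cancel in ΔΔCt. Its lack of a poly(A) tail is irrelevant, because one-step reactions use gene-specific primers.

So, with efficiencies near 100%, we expect the hypoxic saline group to have a ΔΔCt of about +1.0 and a relative expression of 0.50. The hypoxic vitamin E group should have a ΔΔCt of about +0.42 and a relative expression of 0.75. Its ΔΔCt is therefore about 0.58 cycles lower, corresponding to 1.5 times the expression of hypoxic saline fish, while remaining 25% below the normoxic calibrator.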